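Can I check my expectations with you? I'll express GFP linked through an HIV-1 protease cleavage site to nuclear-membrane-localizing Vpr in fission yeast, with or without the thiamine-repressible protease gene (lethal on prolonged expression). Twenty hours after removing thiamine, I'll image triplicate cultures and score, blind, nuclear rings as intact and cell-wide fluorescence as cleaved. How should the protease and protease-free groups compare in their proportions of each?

Let me start with what holds the GFP in place. While the linker is intact, Vpr carries it to the nuclear envelope, giving a ring. Once the linker is cut, GFP has no targeting signal and is small enough to pass through nuclear pores, so it spreads throughout the cell.

The timing looks sensible. A thiamine-repressible promoter such as nmt1 takes roughly 12 to 16 hours to switch on strongly, so at 20 hours the protease should have had several hours to work, before the prolonged expression that kills the culture.

Could the protease disperse the signal without cutting the linker? It would have to release Vpr from the envelope or disrupt the envelope itself in a large share of cells. That might happen in some dying cells, but you are looking early in induction, and the reporter offers the enzyme one of its own recognition sites. Direct cleavage is much the likelier route, and occasional damaged cells would not alter the overall comparison.

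I would expect the protease-free cultures to show nuclear rings in nearly all fluorescent cells, with only a small diffuse background. The protease cultures should show the reverse, with mostly cell-wide fluorescence and a minority of rings or mixed patterns where expression is lower or cleavage incomplete. The exact percentages will depend on expression, but the cleaved proportion should be clearly higher with protease in all three replicates.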